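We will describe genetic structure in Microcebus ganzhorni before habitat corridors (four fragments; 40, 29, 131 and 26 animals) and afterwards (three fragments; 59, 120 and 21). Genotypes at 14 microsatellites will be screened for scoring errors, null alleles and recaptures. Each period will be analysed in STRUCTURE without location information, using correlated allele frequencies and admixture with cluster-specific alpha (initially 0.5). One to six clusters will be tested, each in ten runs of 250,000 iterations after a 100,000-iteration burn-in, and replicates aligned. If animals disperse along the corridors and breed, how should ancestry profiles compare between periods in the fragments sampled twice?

Ancestry profiles should be more mixed after the corridors, and the fragments sampled twice should look more alike. To the extent that they were differentiated beforehand, most animals in the first period will draw their ancestry from a cluster typical of their own fragment. Afterwards, dispersers will appear as animals assigned mainly to another fragment's cluster, their offspring with residents as roughly half-and-half, and backcrosses as carrying about a quarter foreign ancestry. These intermediate profiles are what indicate breeding, since movement alone would only relocate unmixed genotypes. Mouse lemurs can breed at about one year old, so mixed animals could appear within a few years.

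The largest sample in each period is five to six times the smallest, which raises the question of whether STRUCTURE might split the large group and merge the small ones. That tendency arises mainly when a single alpha assumes that all clusters contribute equally. Here each cluster has its own alpha, estimated from a modest starting value, so unequal contributions are accommodated. The imbalance is also similar in both periods, making it an unlikely source of a change between them.

We will therefore match clusters between periods by their allele frequencies and compare the resampled fragments at the same number of clusters. Lower membership in the local cluster and more admixed individuals will be read as increased gene flow, with extensive mixing possibly reducing the number of clusters supported.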